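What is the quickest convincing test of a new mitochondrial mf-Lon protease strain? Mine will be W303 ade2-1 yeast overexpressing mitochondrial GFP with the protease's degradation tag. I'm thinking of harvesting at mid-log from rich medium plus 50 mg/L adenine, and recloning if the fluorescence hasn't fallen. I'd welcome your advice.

Lower the adenine before judging anything. In your strain, this reporter visibly fades only when adenine is running out, so your proposed harvest makes a functional protease appear dead.

Let the culture reach OD600 1.2–1.5, wash it, and transfer it at around OD600 3 into minimal medium containing 1% glucose and 0–2 mg/L adenine. Fluorescence is down after 2–3 hours. Treat protease-free and untagged controls identically, since untagged GFP brightens. If your strain ends up dimmer than both, keep it and skip the recloning.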